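A brain pellet washed in mild detergent still contains actin, probably with normal actin-binding proteins attached. Anyone who calls all of such a protein "aggregated" may be measuring mostly its healthy form, because true aggregates are scarce.

Similarly, microbiologists estimate bacterial polysaccharide from the Congo red dye that leaves solution. The antibiotic gentamicin also precipitates the dye, and a cell-free blank doesn't reliably correct for it. Both totals have two sources but are credited to one.

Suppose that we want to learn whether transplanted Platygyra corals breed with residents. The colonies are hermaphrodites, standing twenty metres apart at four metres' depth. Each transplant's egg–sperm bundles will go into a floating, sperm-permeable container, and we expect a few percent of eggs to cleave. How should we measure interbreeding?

Cleavage also pools two sources, so it can exaggerate either.

| Total | Wanted | Also counted |
|---|---|---|
| Pellet signal | Aggregates | Normal protein, probably |
| Dye lost | Polysaccharide binding | Precipitation |
| Embryos | Crosses with residents | Selfing |

Reproductively isolated transplants could therefore seem to be interbreeding. A few percent fertilisation can be entirely selfing even when sealed controls show none, and selfing can begin hours late.

Score containers and same-colony sealed controls at three and six hours. Isolate embryos by the four-cell stage, rear them for 36 hours, and genotype larvae and adults at several hundred SNPs. Assign paternity with each mother included as a possible father.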